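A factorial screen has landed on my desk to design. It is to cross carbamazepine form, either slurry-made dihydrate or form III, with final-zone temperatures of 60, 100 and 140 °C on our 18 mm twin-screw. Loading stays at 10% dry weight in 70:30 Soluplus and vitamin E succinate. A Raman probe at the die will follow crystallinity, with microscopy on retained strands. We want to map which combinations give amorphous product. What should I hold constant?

The constant that matters most is where the drug goes in. Screens normally use one premix per formulation, but practical know-how is that this strips the dihydrate of its advantage. I could fill every cell of the design and wrongly conclude that form makes no difference. Replication wouldn't rescue that.

Given an existing melt and hard kneading, the dihydrate is amorphous after about a minute at 60 °C. Form III, handled identically, still has a few crystals at 140 °C. My design has to let that contrast appear.

So every run will melt the carrier at 140 °C over two kneading elements. Drug will come from its own feeder and immediately meet a 90° kneading element adjoining a large-pitch conveying element. I'll fix speed at 200 rpm and combined throughput at 6 g/min, correcting for hydrate water. The temperature factor will apply from the drug port through the die.

The coldest runs need around seven times the torque of the hottest, so I'll confirm that headroom first. Then I'll run the screen with split feeding and accept only combinations with no crystals under polarized light.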